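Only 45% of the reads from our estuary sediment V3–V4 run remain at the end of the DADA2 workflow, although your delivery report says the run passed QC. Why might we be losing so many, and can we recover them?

The likeliest cause is that read pairs are failing to merge, and if so, most can be recovered without resequencing. Run QC covers yield and base quality, so a good run can still lose reads in analysis. Tabulate the counts after each DADA2 step and look for the biggest drop.

- Loss at merging usually means overly short truncation. V3–V4 is up to about 430 bases without primers, so the two truncLen values should total at least 450. For 2×300 reads, try 270 and 200, quality permitting.

- Loss at filtering suggests poor read tails. Shorten the reverse read as far as overlap allows and try maxEE = c(2,5). Reads shorter than truncLen are discarded, so allow for primer removal.

- Losing more than about a quarter at chimera removal usually means primers were left on. Remove them with cutadapt and rerun.

- Loss at denoising, or at merging despite ample overlap, is common in diverse sediments because rare sequences are poorly resolved. Try pool = "pseudo", or full pooling if memory allows.

Test changes on three or four samples first. Retaining 60–75% would be good, and if merging remains poor, you can use forward reads alone with some loss of taxonomic resolution.

If you send us the read counts, primer details and truncation settings, we can help pinpoint the step.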